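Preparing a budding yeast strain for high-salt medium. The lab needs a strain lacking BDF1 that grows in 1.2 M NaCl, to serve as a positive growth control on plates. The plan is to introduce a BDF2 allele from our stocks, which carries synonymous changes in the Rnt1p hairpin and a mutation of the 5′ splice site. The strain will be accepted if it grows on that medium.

1. Confirm the purpose. Alone, the synonymous edit creates a used 3′ splice site and rescues less in 0.6 M NaCl than a four-codon deletion, which matters when you are weighing the role of cleavage. This control assigns no benefit to any one pathway.
2. Introduce the allele and verify both changes by sequencing. Growth in 1.2 M NaCl without BDF1 requires blocking both cleavage and spliceosome-mediated decay, and this combination grows there.
3. Plate it beside its parent to confirm growth, then freeze it as planned. You need no deletion allele.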